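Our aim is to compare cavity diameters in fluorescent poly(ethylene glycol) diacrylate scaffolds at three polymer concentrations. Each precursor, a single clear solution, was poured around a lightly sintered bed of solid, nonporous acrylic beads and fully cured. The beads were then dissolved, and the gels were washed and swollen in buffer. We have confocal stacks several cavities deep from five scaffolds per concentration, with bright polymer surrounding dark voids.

A distance transform understates cavity size when a demixing blend traps droplets of fluorescent matrix within its pores, and such droplets must then be counted as void. These cavities, however, were occupied by solid beads until the polymer had set, so no precursor could be caught inside them. The standard analysis therefore applies. After compensating for signal loss with depth, we will segment the voids and calculate mean local thickness in micrometres directly from that mask. Each scaffold will contribute one volume-weighted diameter to the comparison between concentrations.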